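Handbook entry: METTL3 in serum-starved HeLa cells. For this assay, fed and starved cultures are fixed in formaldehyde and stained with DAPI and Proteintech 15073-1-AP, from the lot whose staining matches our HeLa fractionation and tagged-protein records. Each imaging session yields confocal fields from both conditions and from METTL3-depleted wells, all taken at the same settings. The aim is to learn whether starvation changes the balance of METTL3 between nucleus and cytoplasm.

1. Calculate the usual ratio for each cell: (nuclear mean − nuclear background) / (cytoplasmic mean − cytoplasmic background). This ratio misleads when the stain is Abcam ab195352, which largely misses cytoplasmic METTL3 in fixed cells. Our checked lot of 15073-1-AP sees both pools, so the images can be used as they are.
2. Compare with the depleted wells, because diffuse background can resemble cytoplasmic protein.
3. Compare fed and starved ratios across independent cultures. Report each compartment too, since a ratio alone does not show which one changed.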